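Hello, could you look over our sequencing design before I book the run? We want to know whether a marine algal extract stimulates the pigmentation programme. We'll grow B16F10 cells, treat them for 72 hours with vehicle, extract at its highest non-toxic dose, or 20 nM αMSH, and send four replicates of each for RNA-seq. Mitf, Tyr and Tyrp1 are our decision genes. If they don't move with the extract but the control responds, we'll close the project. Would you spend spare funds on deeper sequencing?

Spend them on two more groups: 0.2 nM αMSH alone, and the extract given together with 0.2 nM αMSH. In B16F10 monoculture, a melanogenic extract can leave your three genes unchanged at 72 hours despite a responding control, yet raise them with that otherwise inactive dose. Sequencing reads the same RNA as qPCR, so extra depth won't supply an absent response.

Find out whether your extract behaves this way by running qPCR on all five groups before making libraries. Fix the assay if 20 nM fails to lift Mitf and Tyr, and reduce the low dose if it acts alone.

If the extract works by itself, sequence your original design. If it works only in combination, sequence all five groups, make combination versus low αMSH your main contrast, and describe the extract as "active with priming".

If both are flat, keep the project open and try HaCaT keratinocyte co-culture without αMSH. Use the top extract dose, with target and reference primers that do not amplify human transcripts, and make your decision after that run.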